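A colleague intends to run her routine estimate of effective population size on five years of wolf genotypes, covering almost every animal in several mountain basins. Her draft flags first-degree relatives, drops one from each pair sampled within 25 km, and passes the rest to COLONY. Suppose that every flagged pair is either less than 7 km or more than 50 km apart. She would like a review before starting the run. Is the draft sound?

Yes, she can proceed as drafted.

The setting that catches a reviewer's eye is the 25 km distance. In densely sampled wolves, widening kin removal from 10 to 25 km lowers sibship-based effective size by roughly 40%. The normal default is therefore about one home range, starting at 10 to 15 km. That loss arises when there are relatives at intermediate distances, whom the wider rule removes and the narrower one keeps.

Her list contains no such pairs. Those under 7 km apart qualify for removal under either rule, and those over 50 km apart qualify under neither. She will retain the same number of wolves, and the very same individuals, as she would at 10 km. COLONY receives an identical file, so the wider setting has no way to lower her estimate.

The routine steps are all appropriate:

1. Keep one consensus genotype and location per wolf, and treat the five years as one cohort. Repeated samples of one animal then cannot be counted as siblings.

2. Use the first-degree pairs flagged by her relatedness cutoff. Such a cutoff is ordinarily chosen from simulated families, starting at 0.45.

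3. Remove one member of each flagged pair within 25 km, continuing until none remains. In her data this thins only tight family clusters, whose overrepresentation would bias effective size downward.

4. Leave the distant pairs alone. Siblings that have dispersed are part of the information that the estimator needs.

5. Run COLONY on the retained genotypes with full likelihood and monogamy, entering the laboratory's usual genotyping error rates.

6. Record the estimate, its confidence interval and the number of animals retained.

I would approve the draft with the 25 km setting unchanged and have her start the run.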